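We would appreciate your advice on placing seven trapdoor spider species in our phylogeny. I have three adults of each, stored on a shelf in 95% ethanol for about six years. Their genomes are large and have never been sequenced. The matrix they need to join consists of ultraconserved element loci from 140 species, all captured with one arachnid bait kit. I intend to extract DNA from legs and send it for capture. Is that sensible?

Yes, proceed with capture. It falls short when a project needs thousands of coding genes beyond those the baits target, as in a broad dN/dS survey. For that purpose, I would first try whole-body RNA extraction, which can work on spiders stored like yours. Here, the baited loci are exactly what you need, because they make up your existing matrix. Most extra genes from a transcriptome would have no counterpart in the other 140 species.

Remove a leg or two from one adult per species, let the ethanol evaporate, and extract DNA with a proteinase K digestion and a column kit. Retain the bodies as vouchers. Measure concentration and fragment size, shearing only the extracts that need it. Prepare indexed libraries and enrich them with the same bait kit as before.

After sequencing, trim and assemble the reads, match contigs to the probes, and drop suspected paralogs. Realign each locus with your existing sequences, apply your established occupancy threshold, and infer the tree, checking support for each of the seven placements.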